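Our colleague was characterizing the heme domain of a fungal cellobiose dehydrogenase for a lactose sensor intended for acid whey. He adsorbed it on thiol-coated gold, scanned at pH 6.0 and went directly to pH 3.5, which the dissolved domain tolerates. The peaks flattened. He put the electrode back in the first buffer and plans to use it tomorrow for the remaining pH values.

Retire that film unless its wave demonstrably returns, and find the working range with fresh ones. Tolerance in solution does not establish tolerance on gold. An adsorbed protein can lose activity irreversibly in acid, apparently by changing shape in place, so an overnight soak may restore nothing.

He should secure the essential measurements at pH 6.0, then give each new film one excursion, to 5.5, 5.0 and so on. Recovery is the baseline-subtracted peak area after returning to 6.0 divided by the area beforehand. A film put through matching swaps at 6.0 shows how much handling alone costs. The range ends where the wave collapses or recovery falls clearly below that control. The flattened trace should receive no midpoint.

The cause is still open. He should check circular dichroism and visible absorption in solution at 3.5, repeat the scans beneath a dialysis membrane, and try added salt. If the spectra are intact and neither measure rescues the wave, the surface is implicated. Any replacement coating will need its own recovery test before it goes into the sensor.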